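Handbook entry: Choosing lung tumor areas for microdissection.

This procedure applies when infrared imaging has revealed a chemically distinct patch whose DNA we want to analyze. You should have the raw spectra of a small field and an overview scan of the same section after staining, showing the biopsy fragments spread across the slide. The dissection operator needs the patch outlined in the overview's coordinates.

Cutting is irreversible, so establish the field's location first.

1. Assign label 0 to empty infrared pixels by thresholding integrated absorbance. Work from raw spectra, because scattering correction normalizes them and disguises empty pixels as absorbing material.

2. Assign label 0 to empty overview pixels. Estimate the blank slide's color, subtract it in optical density space, and select near-white pixels. Include air spaces, which help fix the position.

3. Match pixel sizes and run k-means on each foreground, starting with eight spectral and ten stain clusters. This gives two label images that can be compared pixel by pixel.

4. For every candidate placement, tabulate label pairs, including zeros, and calculate mutual information (MI). Do not choose by MI alone. It credits a tissue cluster lying on blank slide as agreement, even when background has its own label. The edge of the wrong fragment can therefore win.

5. Choose the placement with the highest restricted mutual information:

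   RMI = MI + m·log(1−α) + b·log(1 + αm/b).

   Here m is the fraction of pixels labeled 0 in exactly one image, and b is the fraction labeled 0 in both. Begin at α = 0.25, keep one logarithm base, and take the final term as zero if b = 0. This is the decisive step, because it charges for tissue paired with emptiness without dictating which tissue clusters belong together.

6. If rotation or scaling makes the search slow, score a coarse grid and keep halving its spacing around good candidates, leaving the images unchanged. Take initial spacings from the peak widths of the field registered against itself, so the grid does not skip the peak.

7. Check that vessels and airways coincide, m is low, and changing α or cluster counts preserves the location. Every search returns a winner, including a failed one. Performance on serial or warped sections is untested.

8. Transform the patch outline with the accepted placement and export it for cutting.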